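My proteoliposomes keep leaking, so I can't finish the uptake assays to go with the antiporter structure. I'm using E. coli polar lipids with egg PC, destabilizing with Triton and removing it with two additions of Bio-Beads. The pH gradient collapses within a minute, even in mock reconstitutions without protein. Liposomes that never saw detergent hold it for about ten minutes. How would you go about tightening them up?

Residual Triton is the likeliest cause, since the mock leaks and the untreated liposomes hold. Two Bio-Bead additions often leave enough behind to carry protons.

Start with lipid at 4 to 5 mg/ml and titrate Triton while following absorbance at 540 nm, stopping just past the maximum so there is less to remove. Add protein, wait 15 to 30 minutes, then give four additions of fresh SM-2 beads, each about 40 mg wet weight per ml. Allow 30 minutes at room temperature, then an hour, overnight and a final two hours at 4 °C, rocking gently. Wash the beads beforehand in methanol and then thoroughly in water, and never let them dry. Finally, dilute the vesicles, pellet at about 200,000 g for 30 to 60 minutes, and resuspend in fresh buffer.

The other candidate is the bead treatment itself, through leftover methanol, lipid loss or rough stirring. You can separate these without spending protein by comparing untreated liposomes, liposomes given beads alone, your present mock and a mock with extended removal. If beads alone cause leakage, rinse them better, mix more gently and presoak them with spare liposomes. If extended removal helps only partly, add two hours with fresh beads at room temperature, where adsorption is faster. Use a fresh Triton stock too, since old solutions accumulate peroxides.

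Before assaying, freeze and thaw three times in the internal buffer and extrude through 200 or 400 nm filters. Ten minutes is also only modest for your controls, so use 20 to 50 mM internal buffer, avoid acetate and unintended ammonium, and try sulfate or gluconate in place of chloride. Keep any valinomycin low, since it speeds proton leakage by relieving the opposing voltage.

If the mocks still leak, switch to octyl glucoside or cholate with dialysis and a final bead step, provided the antiporter tolerates it. Fresh 3:1 POPE to POPG is also worth trying. Bring the protein back once the mock holds nearly as long as untreated liposomes.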